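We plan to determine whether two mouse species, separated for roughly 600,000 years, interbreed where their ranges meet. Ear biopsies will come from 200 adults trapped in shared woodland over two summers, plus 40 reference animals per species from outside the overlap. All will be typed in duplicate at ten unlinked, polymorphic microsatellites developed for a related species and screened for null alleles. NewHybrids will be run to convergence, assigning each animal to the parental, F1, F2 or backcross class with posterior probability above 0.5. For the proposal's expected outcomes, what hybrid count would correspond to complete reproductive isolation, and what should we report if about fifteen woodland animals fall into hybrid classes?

Let's start with a woodland containing no hybrids and ask what we would see. Duplicate typing and null-allele screening remove much of the technical error. But after 600,000 years our species may still share ancestral alleles, and microsatellites also mutate to identical lengths independently. Ten polymorphic loci therefore need not be ten diagnostic ones. Our references come from elsewhere, and forty per species will miss some rare or local alleles, so a pure woodland mouse can look partly foreign.

We then pass that genotype to NewHybrids. A first backcross carries a foreign allele at only five of ten loci on average, so with shared alleles it can closely resemble a parental animal. A cutoff of 0.5 accepts barely favoured assignments, and convergence adds no information to the markers. Fifteen of 200 is 7.5%, and nothing we have yet excludes a false assignment rate of that size. Complete isolation need not give us zero.

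We can also lose real hybrids. Those that die young never reach our adult sample, and later backcrosses often pass as parentals. Even with perfect classification, zero of 200 would only put hybrids below about 1.5% of trappable adults at 95% confidence.

So we need the count expected without interbreeding. We can simulate many samples of 200 pure animals from the reference allele frequencies, allowing for sampling uncertainty and geographic differences, and analyse them identically, with separate runs containing simulated hybrids to measure detection. That calibration should set our posterior cutoff before we classify the woodland mice.

In the proposal, we should say that no count establishes complete isolation, and that a count within the simulated false-positive range is compatible with it. Fifteen at the present cutoff should be reported as candidate hybrids, with a real risk that many or all are misclassified parentals. We would claim interbreeding only if the calibrated count clearly exceeds that range.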